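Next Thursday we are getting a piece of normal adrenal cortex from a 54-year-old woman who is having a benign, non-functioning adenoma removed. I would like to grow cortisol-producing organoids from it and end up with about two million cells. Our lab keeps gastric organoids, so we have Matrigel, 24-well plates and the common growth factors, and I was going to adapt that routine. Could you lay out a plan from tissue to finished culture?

The change that matters most is to leave out the Matrigel and grow the cells floating. Gastric stem cells can each build an organoid inside a dome. Adult adrenocortical cells have limited capacity to divide and form organoids by gathering together, which a gel probably hinders. When embedded, they tend to grow adherently, and most are lost at passaging.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice with PBS.
2. Mince the tissue and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and strain at 70 µm.
3. Prepare advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100).
4. Resuspend the cells directly in this medium and seed about 30,000 per well.
5. Feed every three days, keeping the aggregates. Floating organoids should appear within a week. If cells spread on the plastic, suspect the coating.
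6. At each passage, divide cells recovered by cells seeded, and set the split ratio and timing accordingly.
7. Harvest by passage three, since growth then drops sharply even though the organoids still look healthy. To reach two million cells, start plenty of wells.
8. Confirm that ACTH raises cortisol secretion. Expect abundant lipid droplets, mostly NR5A1-positive and CYP11B1-positive cells, few SULT2A1-positive cells and almost no CHGA staining.

The organoids will be mainly fasciculata-like, without zonation or a medulla. The evidence for suspension is limited and does not exclude other matrices, so if you want to try one, use a spare aliquot and compare recovery after passaging.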